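How can a calculation match the data and still be wrong? Plant virologists count the genomes that start replicating in a cell from how often two fluorescent colors coincide. If they assume that the colors contribute equally when one dominates, the shortage of two-color cells is read as fewer genomes. Lock one part of a model at the wrong setting, and another bends to compensate.

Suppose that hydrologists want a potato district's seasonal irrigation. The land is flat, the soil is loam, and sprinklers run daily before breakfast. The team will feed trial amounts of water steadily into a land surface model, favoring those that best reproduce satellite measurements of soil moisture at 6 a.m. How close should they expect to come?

Steady delivery is their version of equal colors, and the water total is their genome count. Which way it bends is a fact about soil models: a short soaking can leave the ground wetter on average than the same water dribbled out all day, probably because less evaporates. The dribbling model catches up by inventing irrigation.

It takes little, since one extra percentage point of water by soil volume can change the answer by 20% or more. The team could overshoot by about half while capturing the weekly rises and falls almost perfectly. Other groups' results are mixed, so they should simulate a morning-watered season with a known total and see how much each schedule recovers. For the real estimate, they should water the model during the hours when farmers water the fields.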